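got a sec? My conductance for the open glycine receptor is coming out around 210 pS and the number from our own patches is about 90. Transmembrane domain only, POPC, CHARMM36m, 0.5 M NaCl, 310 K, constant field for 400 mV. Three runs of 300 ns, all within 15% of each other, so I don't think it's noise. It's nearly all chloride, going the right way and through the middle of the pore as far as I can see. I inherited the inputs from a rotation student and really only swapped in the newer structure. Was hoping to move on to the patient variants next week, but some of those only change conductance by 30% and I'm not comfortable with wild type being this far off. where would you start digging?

I'd start with the mismatch in conditions. If your patches were in about 150 mM chloride at room temperature, you have over three times the chloride, plus perhaps 1.3 to 1.5 times the conductance from warming. Even with saturation, that could cover the gap. Rerun at your recording concentration, allowing for temperature and for TIP3P's low viscosity, which tends to inflate currents.

Before submitting, check the inherited field. Multiplied by your current box height, it should give 400 mV. If the box grew with the new structure, so did the voltage. Check the analysis script too: 210 pS at 400 mV means about 160 net crossings per 300 ns run.

Next comes the model. Some open glycine receptor structures are unusually wide and overconduct, so run HOLE on the trajectory. A minimum radius much above 3 Å would make me try a narrower open structure. If inherited backbone restraints are holding it that wide, try a run without them first, though these pores can collapse artificially when freed. The missing extracellular and intracellular domains also influence conductance. Finally, try 200 mV to check linearity, and use that if conductance drops.

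If a gap of up to twofold survives those checks, that's ordinary for these force fields, and I'd move on using variant to wild type ratios. With your scatter and fewer crossings in lower salt, budget about five 500 ns runs each to resolve 30%. Test a variant with a known large effect first, and restore the extracellular domain for mutations near it.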